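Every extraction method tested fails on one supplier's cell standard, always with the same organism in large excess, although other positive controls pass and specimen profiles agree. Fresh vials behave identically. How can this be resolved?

The likeliest problem is the standard itself or the values you compare it with, since the error survives every extraction method and your other controls pass. A cell standard can miss its stated composition even with sound methods. ATCC's 20 strain mix, for example, can give several times the expected Bacillus, depressing every other share, for reasons that are unclear. I would stop changing extractions and check these in order.

1. The expected values may be on the wrong basis. Percentages of cells, DNA mass and 16S copies can differ severalfold. Get the certificate for your lot and compare against 16S copies for amplicons, or DNA mass for shotgun read fractions.

2. A shared handling step may favour one organism. Preservatives and thawing can release DNA from fragile cells, so discarding the supernatant enriches the tough ones. Viable cells can also grow after rehydration. Extract a whole, well mixed aliquot immediately, without pelleting, washing or host depletion.

3. The lot may differ from its certificate. Fresh vials from one lot share any fault, and colony counts underestimate the DNA from dead or clumped cells. Ask for a different lot and the supplier's sequencing data.

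4. The measurement may be biased for these strains. Primer mismatches or missing references can suppress other members, and misclassification can merge them. Map reads directly to the supplier's genomes, inspect the primer sites and check what filtering removed.

Start with the recalculation and mapping, which need no bench work. Also remove the excess organism and rescale the rest. If they then match, you have only one member to explain.

If that does not settle it, run duplicate whole aliquots of the old and new lots beside the matching DNA standard. A skewed DNA standard points to library preparation or analysis, while only the old lot failing points to manufacture. If both lots now pass, handling was responsible. If both fail and the DNA passes, measure the excess organism and two other members by single copy gene qPCR or digital PCR, and send the supplier the results.

Meanwhile, carry on with specimens using another supplier's whole cell control that passes, since agreement between methods cannot exclude a shared bias. Switch permanently if the discrepancy remains. Report the failing standard, but do not rank methods on it or tune lysis to match its label, which could bias your specimens.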